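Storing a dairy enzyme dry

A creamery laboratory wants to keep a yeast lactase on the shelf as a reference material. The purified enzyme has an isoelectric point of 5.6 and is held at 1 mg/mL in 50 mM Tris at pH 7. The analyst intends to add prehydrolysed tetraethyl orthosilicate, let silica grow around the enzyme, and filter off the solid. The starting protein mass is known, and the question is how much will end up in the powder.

First exchange the enzyme into 50 mM glycine at pH 7.4, without Tris or additives. Monitor the pH, since glycine barely buffers there. In Tris at pH 7, acidic or near-neutral proteins can yield essentially no filterable powder, even when fused to a basic domain, whereas glycine can give nearly complete capture. Adding magnesium to Tris can produce precipitate while leaving most protein behind. Evidence for glycine is limited, so try both buffers at 1 mL, centrifuge, and subtract the protein in the supernatant and wash from the input before scaling up.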